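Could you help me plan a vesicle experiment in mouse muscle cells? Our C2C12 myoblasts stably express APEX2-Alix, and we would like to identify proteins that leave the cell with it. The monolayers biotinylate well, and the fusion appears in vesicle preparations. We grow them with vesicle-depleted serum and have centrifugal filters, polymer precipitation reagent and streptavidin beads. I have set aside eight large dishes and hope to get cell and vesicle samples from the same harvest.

You can get both, provided you take off the medium first and label the vesicles as a separate, intact pellet. Reagents added to the dish can label cells yet leave the vesicle lane blank, despite good packaging. The likely reason is that the vesicles are so dilute, and collecting them after the reaction will not restore the signal.

1. Condition the medium for about 48 hours and collect it before it meets any labelling reagent. Label the myoblasts on their own.
2. Spin the medium for 10 minutes at 300 × g and 20 minutes at 2,000 × g. Skip a 10,000 × g spin if larger vesicles interest you.
3. Ultrafilter to about a tenth of the volume. Divide it into sample, no-peroxide and unlabelled portions, and pellet each with polymer.
4. Handle the sample pellet as you would a fragile monolayer. Overlay it with 500 µM biotin-phenol for 30 minutes, then apply 1 mM H2O2 for one minute. Avoid dislodging it when changing solutions.
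5. Quench and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Only now lyse it, in RIPA with those quenchers.
6. Probe about 25 µg per lane with streptavidin-HRP, looking for a smear well above the no-peroxide control. Confirm that the fusion, endogenous Alix and CD81 are present and calnexin is absent. If the fusion is weak, look for pellet loss and collect more medium.
7. Capture the sample and unlabelled lysates on streptavidin beads, since polymer also brings down contaminants. Proceed to mass spectrometry when the sample eluate is strong and its flow-through faint.

The support for this order is qualitative and comes from HEK293 cells, so pilot it through the blot with your myoblasts. Treat hits as possibly packaged with Alix, since a labelling radius near 20 nm cannot establish binding.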